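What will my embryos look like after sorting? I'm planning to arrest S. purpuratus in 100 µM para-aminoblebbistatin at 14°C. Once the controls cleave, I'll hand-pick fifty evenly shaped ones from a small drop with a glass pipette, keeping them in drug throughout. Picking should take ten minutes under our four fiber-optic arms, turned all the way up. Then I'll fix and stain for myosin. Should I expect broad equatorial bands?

Best answer: You have a brightly lit handling step between establishing a state and preserving it. Keeping an inhibitor in the bath maintains that state only if the inhibitor remains effective through the handling.

Here, an embryo that looks arrested when picked may be constricting by fixation. You're liable to find myosin concentrated in furrows, or even two-cell embryos, and might conclude that rings tighten despite inhibition.

Intense white light can release this block within 5–7 minutes, whatever you've read about the compound's photostability. The likely explanation is drug inactivation, though heating hasn't been eliminated. To get the broad bands of clusters typical of arrest, reverse your order of work. Hold the culture under foil, take your cue from the controls, fix in dim light, and only then turn up the lamps and pick your fifty.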